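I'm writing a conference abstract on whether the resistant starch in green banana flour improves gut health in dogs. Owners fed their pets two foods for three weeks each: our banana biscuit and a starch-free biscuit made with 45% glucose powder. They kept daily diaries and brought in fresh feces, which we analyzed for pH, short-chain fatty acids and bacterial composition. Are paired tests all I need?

Start by searching those diaries for loose or watery stools. Experience differs among labs, but your glucose level can cause diarrhea, probably osmotically. A sick control can have higher pH, far less fatty acid and different bacteria, and paired tests would credit it all to banana.

Only tolerated foods can answer your question, and among those, a fourfold rise from a low resistant starch level may hardly move total acids or microbiota. If stools were normal on both biscuits, proceed. If the control caused diarrhea, write that the starch effect cannot be determined. If the diaries omit consistency, say diarrhea remains a likely explanation.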